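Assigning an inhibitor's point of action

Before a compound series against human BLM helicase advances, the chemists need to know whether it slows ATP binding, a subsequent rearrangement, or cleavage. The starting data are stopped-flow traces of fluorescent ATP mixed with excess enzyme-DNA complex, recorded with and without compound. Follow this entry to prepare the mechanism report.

1. Measure each labeled diphosphate's Kd (koff/kon) on enzyme-DNA, with and without compound. Product release lowers fluorescence and can hide a rearrangement, imitating a blocked step.
2. Rerun with a fast-binding, hydrolyzable analog whose product Kd is well below [E] in both conditions. This keeps retention, roughly [E]/([E] + Kd), high.
3. Compare matching labeled ATPγS traces, checking that hydrolysis is negligible. Cleavage shares the rate of a rearrangement that limits it, whereas a phase surviving here supports rearrangement first.
4. If retention stays low, model release, since an absent phase proves no blockade.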